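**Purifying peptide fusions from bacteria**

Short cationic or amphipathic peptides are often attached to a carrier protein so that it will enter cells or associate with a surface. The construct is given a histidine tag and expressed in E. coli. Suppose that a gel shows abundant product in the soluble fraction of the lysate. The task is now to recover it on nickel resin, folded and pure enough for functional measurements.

The natural first move is to clarify the lysate and load it without delay, often after removing nucleic acids. This assumes that dissolved protein presents an accessible tag. With these fusions, much of the product may instead pass through the column. Tag masking, soluble aggregates and association with host proteins are possible explanations, none of them established.

Capture can improve greatly when the whole lysate is first exposed to the mild anionic detergent sarkosyl. Prepare the lysate in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Add sarkosyl to 0.2% and keep it gently agitated at room temperature for 15–18 hours. Only then centrifuge, filter and load. After washing, elute with imidazole buffer that also contains 0.2% sarkosyl, and remove the detergent by dialysis. Other detergents cannot be assumed equivalent.

Folding usually survives, but experience is narrow, and proteins sensitive to detergent or proteases may suffer. For each new construct, compare unbound target with an untreated sample by Western blot, and confirm activity per mole.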